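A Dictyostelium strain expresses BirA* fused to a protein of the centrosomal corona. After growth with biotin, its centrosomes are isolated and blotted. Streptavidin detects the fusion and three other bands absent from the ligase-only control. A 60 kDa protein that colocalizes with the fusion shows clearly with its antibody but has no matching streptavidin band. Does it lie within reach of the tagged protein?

To produce a band, molecules must be present, meet activated biotin and react with it. Each requirement contributes a factor:

signal ≈ local amount × proximity factor × ability to accept biotin.

A blank therefore cannot establish distance, because low reactivity also erases signal. To separate them, fuse the ligase to the 60 kDa protein, which guarantees proximity. If this fusion is present yet stays faint while labeling neighbors strongly, it is probably a poor substrate. Strong, specific labeling of the original corona protein supports closeness. Another blank leaves the question open.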